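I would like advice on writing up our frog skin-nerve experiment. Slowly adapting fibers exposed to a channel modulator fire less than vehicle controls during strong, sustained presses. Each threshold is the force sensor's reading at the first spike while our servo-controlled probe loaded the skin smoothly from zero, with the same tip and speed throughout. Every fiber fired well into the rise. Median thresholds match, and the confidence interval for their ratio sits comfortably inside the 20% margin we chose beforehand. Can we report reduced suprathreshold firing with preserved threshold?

Yes, you can. Matching medians are misleading when they come from von Frey filaments, because every value is rounded up to the next filament and a sizable shift can fit inside one gap. Your thresholds were read from a sensor under a smoothly rising, controlled force, so that rounding never occurred. Your interval also excludes the change you had decided would matter. Go ahead with the ordinary analysis of the recordings you have.

1. Describe the stimulus, including tip size, loading rate, maximum force and how you chose the spot in the receptive field. Define threshold as the measured force at the first evoked spike, and state that all fibers responded.
2. Show the individual thresholds for both groups. Give the treated-to-control ratio with its confidence interval beside your 20% margin. If the sample includes more than one fiber class, do this for each.
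3. Plot spikes per sustained press against force. Compare the groups with a model that accounts for repeated presses on each fiber and for fibers that came from the same frog.
4. Give the fraction of fibers responding to the lightest presses. With threshold preserved, you would expect this to be similar between groups.
5. Display firing against force minus each fiber's threshold. A shallower treated slope on that plot would support describing the effect as reduced gain.
6. State the conclusion directly: "The modulator reduced suprathreshold firing in slowly adapting fibers, while mechanical threshold was preserved within our prespecified margin."

Keep the claim to the fibers and loading rate you tested, since rapidly adapting units depend on stimulus velocity and could behave differently. Within that scope, your interpretation holds and no further threshold experiment is needed.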